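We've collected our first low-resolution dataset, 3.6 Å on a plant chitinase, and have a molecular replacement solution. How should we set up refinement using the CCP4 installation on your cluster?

I don't have a cluster or access to yours, so ask your administrator how CCP4 is loaded, or try "module avail ccp4". This job will also run comfortably on a laptop.

1. Keep one free set throughout, using 5 to 10% of reflections, ideally at least 500. Check the processing report for twinning and anisotropy.
2. Run about 10 cycles of rigid-body refinement in REFMAC, by chain or domain.
3. Generate ProSMART restraints from a high-resolution homologue or a trimmed AlphaFold model.
4. Run 40 cycles with those restraints ("external weight scale 10", "external weight gmwt 0.02", "external dmax 4.2"), then 20 with jelly body instead ("ridge distance sigma 0.01") to relax the model into your data. Use isotropic Bs, no waters and, if you have several copies, "ncsr local". Set "make hydrogen no", as riding hydrogens tend to raise Rfree slightly at this resolution.
5. Keep automatic weighting, which usually gives a better Rfree than a fixed weight. Only if geometry deteriorates or the R/Rfree gap keeps widening beyond about 0.06, try matrix weights of 0.001 to 0.01.
6. Rebuild in Coot with Ramachandran restraints and sharpened maps, checking disulfides and any cis peptides against the homologue. Add TLS late, keeping it if Rfree improves.

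An Rfree near 0.30 with good MolProbity scores is reasonable. If it stays above 0.40, recheck the space group and number of copies.

For an easier start, LORESTR in CCP4 compares low-resolution protocols automatically. Supply reference models yourself if the compute nodes lack internet access.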